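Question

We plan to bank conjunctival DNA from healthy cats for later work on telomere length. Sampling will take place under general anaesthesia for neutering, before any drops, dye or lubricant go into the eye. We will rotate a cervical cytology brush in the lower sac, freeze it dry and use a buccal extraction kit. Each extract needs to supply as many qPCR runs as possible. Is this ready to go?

Best answer

People will ask about eye preparations inhibiting PCR, but you are sampling before any are applied.

I would look at the fact that you are relying on an abrasive tool for a large harvest. What comes off a surface and what ends up in solution are different quantities. A collector can miss much of the surface, drop what it loosens, or cling to it in the lysis tube, and stiffness is no assurance against any of these.

Your brush is probably an awkward fit for a cat's eye, and may also carry or release tiny samples poorly. The bank would run out sooner than it needs to, with no failed reaction to alert you.

Make one change first, and replace the brush with a small flocked swab. Although gentler, it recovers some five times more host DNA from healthy feline conjunctiva, and that holds in anaesthetised cats. Keep the dry storage at −20 °C and your buccal kit. Quantify albumin against a standard curve in the first few extracts, and use those amounts to plan your aliquots.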